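Rankings mislead when the entries differ in a side property that moves the measurement.

Brain waves recorded on a widely spaced grid are one example. Waves with much fine detail gain more apparent speed than plain ones, probably because differently directed delays average out. Two conditions can swap places despite identical analysis.

Gene-silencing hairpins are another. They are ranked by how much they dim a fluorescent reporter joined to their target. Those cutting near the fluorescent gene tend to look stronger, possibly because distant cuts let translation continue.

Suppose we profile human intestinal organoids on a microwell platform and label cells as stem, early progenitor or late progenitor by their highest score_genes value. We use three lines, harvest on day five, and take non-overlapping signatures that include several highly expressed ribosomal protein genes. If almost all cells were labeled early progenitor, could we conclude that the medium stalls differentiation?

The competing scores again differ in more than their intended meaning, so uniform processing doesn't guarantee a fair order. Signatures stand where the wave conditions and hairpins stood, and marker abundance replaces fine detail or target position. If the early progenitor markers outstrip their controls everywhere, a good medium could be blamed.

The conclusion would therefore be premature. Binned controls match highly expressed markers poorly, and each list's resulting offset can force related states into one label without any overlap in genes. Whether this happens in organoids needs checking, but our default is Adjusted Neighborhood Scoring:

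1. Pool all lines and sort genes by mean log-normalized expression.
2. Remove markers among the 50 most expressed genes.
3. Match each marker to the window of 100 non-signature genes with the nearest average.
4. Average marker-minus-control values in each cell and assign the highest score.
5. Plot both old and new scores within independently identified groups, suspecting an offset wherever one signature wins throughout.
6. Confirm any stall by staining, since these scores are relative to the cells included.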